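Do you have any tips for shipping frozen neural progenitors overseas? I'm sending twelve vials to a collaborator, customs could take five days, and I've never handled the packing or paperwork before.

Use a charged liquid nitrogen dry shipper with at least ten days' hold time, which specialist couriers rent out. Dry ice also works, but use about 20 kg in a thick, vented box, labeled UN1845, and pay for replenishment during customs.

Pack vials in a sealed secondary container with absorbent. Have your safety office confirm the classification (exempt, UN3373, or UN3245 for some modified cells) and provide a trained shipper.

Before booking, get the transfer agreement, customs invoice, noninfectious declaration and recipient's import permit in place. Have their broker check everything, including any bovine serum or albumin in the freezing medium.

Ship on a Monday with a temperature logger and keep backup stock. If the cells are precious, send two vials first for a test thaw.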